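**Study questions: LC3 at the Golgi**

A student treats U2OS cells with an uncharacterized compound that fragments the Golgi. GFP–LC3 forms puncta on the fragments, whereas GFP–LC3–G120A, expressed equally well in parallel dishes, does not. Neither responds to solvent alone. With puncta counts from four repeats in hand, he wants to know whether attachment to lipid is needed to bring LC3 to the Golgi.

Cells expressing G120A continue to lipidate their own untagged LC3.

**1. Why does this leave his question open?**

The fragments may recruit endogenous lipidated LC3 in preference to the mutant. G120A can then stay diffuse even though it would form puncta in cells without lipidation. Equal expression cannot prevent this. Competition is an untested explanation, and nobody knows how often compounds behave this way.

**2. Which experiment would answer it?**

He should express each reporter separately in parental and ATG5-knockout cells, after confirming that chloroquine-treated knockouts lack LC3-II. All four combinations receive solvent, compound or a two-hour starvation control. Induction is treated minus solvent puncta per cell, calculated separately for each combination because knockouts accumulate LC3-binding p62.

**3. How should he read the outcome?**

Golgi recruitment of both reporters in knockouts shows that lipidation is dispensable. Recruitment of only normal LC3 in parental cells supports a requirement, provided the fragments also form in knockouts. Recruitment of only normal LC3 in knockouts calls for checking residual or ATG5-independent lipidation.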